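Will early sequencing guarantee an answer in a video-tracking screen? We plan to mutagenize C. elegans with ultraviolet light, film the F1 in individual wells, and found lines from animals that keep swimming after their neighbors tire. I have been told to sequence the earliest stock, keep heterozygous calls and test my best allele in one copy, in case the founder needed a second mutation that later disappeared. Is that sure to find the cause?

No, because these steps expose a falsely dominant allele and preserve candidate partners, but identifying the partner takes mapping and further tests. In C. elegans, certain recessive mutations in different genes produce a phenotype when both are heterozygous. A line can then retain just one, although the evidence is a single iodide-resistant isolate with linked mutations. Treat that as possible for your swimmers too.

Sequence each founder's first descendants before backcrossing, with heterozygous calls retained. Recreate your best allele by CRISPR in wild type and film heterozygotes and homozygotes. If only homozygotes keep swimming, search those early calls for a partner.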